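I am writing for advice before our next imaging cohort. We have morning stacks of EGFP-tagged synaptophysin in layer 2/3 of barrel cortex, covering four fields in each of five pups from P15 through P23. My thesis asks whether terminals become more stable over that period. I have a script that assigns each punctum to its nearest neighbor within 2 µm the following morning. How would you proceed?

Set the script aside, because it could produce apparent stabilization even if terminal lifetimes never changed. Immature puncta of all sizes can move, split or merge in minutes. Any that leave your 2 µm radius can register as one terminal lost and another born, and younger puncta travel farther. A size cutoff leaves this problem, while enlarging the radius invites mistaken identities.

Let the morning stacks answer whether numbers rise or fall. Keep the volume and detection settings constant, reject sessions with bone regrowth or altered punctum intensity, and divide count by volume. Plot each field's net change, 100 × (later density − earlier density)/earlier density, and group fields by pup in your statistics.

In the next cohort, record 30-minute movies at 30-second intervals at early, middle and late ages. Track in 3D, starting with a movement threshold of 0.1 µm/s, provided that exceeds stationary jitter. Compare speeds, five-minute moving fractions for small and large puncta, and split and merge rates.

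How much daily matching exaggerates turnover remains unmeasured, so check how often your own tracks stray beyond 2 µm.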